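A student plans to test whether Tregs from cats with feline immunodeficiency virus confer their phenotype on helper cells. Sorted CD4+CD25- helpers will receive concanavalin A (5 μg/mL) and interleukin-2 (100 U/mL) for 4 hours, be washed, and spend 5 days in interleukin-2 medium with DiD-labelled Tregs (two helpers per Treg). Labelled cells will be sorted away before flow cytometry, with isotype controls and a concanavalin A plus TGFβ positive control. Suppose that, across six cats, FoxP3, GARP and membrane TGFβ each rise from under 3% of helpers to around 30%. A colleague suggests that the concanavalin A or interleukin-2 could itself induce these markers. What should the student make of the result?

The telling detail is that GARP and membrane TGFβ rise together with FoxP3. Activation can transiently induce FoxP3 in conventional T cells, so that marker alone would be weak evidence. Surface GARP, which anchors latent TGFβ, is much more restricted to regulatory cells. For the colleague to be right, a four-hour lectin pulse followed by interleukin-2 would have to leave all three markers raised at least tenfold five days later, which is unlikely. Given a clean sort, the student can reasonably conclude that the helpers acquired a Treg-like phenotype through co-culture. Identically treated helpers without Tregs would measure activation's contribution, which should mainly affect FoxP3.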